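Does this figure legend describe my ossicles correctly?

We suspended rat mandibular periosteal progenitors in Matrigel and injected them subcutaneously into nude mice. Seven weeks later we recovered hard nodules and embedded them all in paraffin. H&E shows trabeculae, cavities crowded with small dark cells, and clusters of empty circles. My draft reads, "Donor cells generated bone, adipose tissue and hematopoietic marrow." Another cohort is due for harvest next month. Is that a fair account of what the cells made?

**Accepted answer:** For now, write "bone with cellular cavities and clear vacuolar spaces of undetermined identity." Unresorbed Matrigel can look just like fat on H&E this late, so possibly none of those circles is an adipocyte. That explanation rests on exclusion in one graft system, so test your own material.

Start with perilipin on your existing blocks. They have lost their lipid, so freeze part of next month's harvest for Oil Red O. Process a fat pad alongside for each stain. Perilipin-positive rims backed by lipid staining establish adipocytes. Two negatives with working controls suggest leftover gel, although the cells might still make fat elsewhere.

The dark cells could be inflammatory infiltrate. Put a femur section beside yours and look for megakaryocytes, blood-filled sinusoids and precursors of several lineages. Keep some new grafts fresh for flow cytometry of lineage-negative, Sca-1-positive, c-Kit-positive cells, recording many events because they are rare. Positive findings justify "marrow-like."

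Before writing "donor cells generated," co-stain RT1a with osteopontin and check mouse-specific CD45. Expect rat bone housing mouse blood cells.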